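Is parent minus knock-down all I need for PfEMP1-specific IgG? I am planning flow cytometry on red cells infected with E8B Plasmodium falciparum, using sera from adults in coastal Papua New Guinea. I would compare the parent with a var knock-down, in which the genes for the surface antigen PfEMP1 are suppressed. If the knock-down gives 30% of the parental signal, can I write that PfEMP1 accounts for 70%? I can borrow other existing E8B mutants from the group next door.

Treat 70% as a minimum, assuming the knock-down's other antigens are unchanged. In E8B, as in 3D7, immune sera bind a var knock-down about twice as strongly as a line deleted for SBP1, which is needed to traffic PfEMP1. The likeliest reason is that the knock-down still displays some PfEMP1, though the knockout could also be short of another antigen.

Ask your neighbors for a matched SBP1 knockout. Stain all three lines as pigmented trophozoites with sera at 1:10, including malaria-naive controls. Subtract the geometric mean fluorescence of uninfected cells from that of infected cells, and then subtract each line's naive mean.

Now work out (parent − knock-down)/parent and (parent − knockout)/parent. If your knock-down gave 30% and the knockout gave 15%, you would write that PfEMP1 accounts for 70–85% of binding. The higher figure credits the whole gap to PfEMP1, so favor it only with evidence of PfEMP1-specific surface staining or adhesion on the knock-down. Wherever the two figures differ, publish the range and name the baseline behind each end.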